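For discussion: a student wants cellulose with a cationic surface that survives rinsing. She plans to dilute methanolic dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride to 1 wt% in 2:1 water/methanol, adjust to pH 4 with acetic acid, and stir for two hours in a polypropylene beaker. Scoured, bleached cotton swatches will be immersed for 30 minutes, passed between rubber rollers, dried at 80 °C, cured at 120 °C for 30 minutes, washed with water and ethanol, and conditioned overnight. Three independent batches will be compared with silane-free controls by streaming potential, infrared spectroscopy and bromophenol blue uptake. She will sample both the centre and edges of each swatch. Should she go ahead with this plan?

Let's follow the silane from the bottle onto the fibre. In water and methanol at pH 4, its methoxy groups hydrolyse to silanols. Could those condense into useless polymer during the two-hour stir? Some oligomers will form, and the octadecyl tails may gather into aggregates, but condensation is slow near this pH and the solution is dilute. Methanol and the charged head groups help keep everything dispersed, while polypropylene offers no surface silanols to react with. We should still have reactive material when the cotton arrives.

During immersion, the cation meets a wettable, slightly negative surface, since scouring has removed the waxes. Acid suppresses some of that charge, but the rollers leave liquid in the fabric, so deposition does not depend on attraction alone. As the swatch dries, unbound silane could travel with the solvent towards the edges, which her centre and edge sampling should reveal. At 120 °C, water leaves and the silanols condense with each other and, to some extent, with cellulose. Acid damage is unlikely because acetic acid is weak and volatile, and the quaternary ammonium group should tolerate this short cure.

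Next comes the wash. A loosely held surfactant could mimic a durable coating, but water followed by ethanol should remove most of it before measurement. Individual bonds between silicon and cellulose oxygen can hydrolyse, yet a crosslinked, water-insoluble network should withstand rinsing, which is all she requires. In the infrared, cellulose will obscure the siloxane bands, although the alkyl stretches may show. Streaming potential and dye uptake address the charge more directly, and the silane-free controls account for cotton's own response.

I am fairly confident that none of these risks is large enough to undermine a rinse-resistant cationic surface or her evidence for it. She should go ahead as planned.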